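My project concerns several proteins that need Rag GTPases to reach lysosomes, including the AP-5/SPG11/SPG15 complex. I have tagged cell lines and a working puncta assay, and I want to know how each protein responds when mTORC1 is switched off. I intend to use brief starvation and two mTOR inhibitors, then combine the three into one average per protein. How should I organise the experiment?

Keep the treatments separate, because averaging could cancel opposing effects. Nutrient withdrawal takes mTORC1 off lysosomes, but inhibitors strand it there. In HeLa cells, an hour of starvation raises lysosomal AP-5/SPG11/SPG15, while an hour of inhibitor lowers it beneath the fed level.

Begin with a table giving kinase activity, Rag nucleotide state and mTORC1 location for each treatment. Where mTORC1 is stranded, predict less AP-5 and consider a decrease for your other proteins. Verify each protein and cell line, since TFEB moves onto lysosomes with Torin1.

Run vehicle, starvation, 250 nM Torin1 and 200 ng/ml rapamycin for an hour, imaging mTOR and LAMP1 with each protein to check your table. Amplify dim tags and use RagC knockdown to confirm that a loss is measurable. With a common threshold and all cells retained, calculate mean treated puncta divided by mean vehicle puncta per replicate.

Finally, see whether depleting RAPTOR prevents any drug-induced loss. That outcome would support exclusion by mTORC1, which for now is only a proposed explanation.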